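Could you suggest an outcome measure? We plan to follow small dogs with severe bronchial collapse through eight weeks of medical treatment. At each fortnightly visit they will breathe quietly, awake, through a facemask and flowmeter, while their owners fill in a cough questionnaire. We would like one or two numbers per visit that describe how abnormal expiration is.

You are about to reduce a process with a changing rate to a single number, so consider what that number gives weight to. Any summary organised by amount moved gives a slow phase almost no say, however long it lasts.

The customary choice here, scooping of the flow-volume loop, is such a summary. Severely affected dogs tend to push most of their air out quickly and then trickle out the rest for about three quarters of expiration. Their loops can look unscooped before treatment starts, leaving you nothing to improve and making a useful drug seem inert.

Measure that tail against time. For five to ten steady breaths, plot flow against time and find where it drops below 25% of its peak. Divide the time from there to the next sustained inspiration by total expiratory time. Also plot the volume still to be exhaled against time, and express the area beneath it as a percentage of tidal volume times expiratory time. Report medians. Improvement should lower the first number and raise the second, but neither is validated for tracking treatment, so record two baseline visits to learn how much they vary anyway.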